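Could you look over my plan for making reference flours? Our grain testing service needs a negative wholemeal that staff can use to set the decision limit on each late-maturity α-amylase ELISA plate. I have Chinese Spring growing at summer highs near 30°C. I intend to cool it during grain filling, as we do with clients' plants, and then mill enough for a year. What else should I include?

Those hot days before cooling stand out. Warmth by itself dampens LMA in semi-dwarfs, but adding a shock can heighten it and reshuffle lines. Even tall Chinese Spring, with its 7B (LMA-1) resistance, could yield positive flour and make your limit too lenient.

Keep unshocked Chinese Spring flour as a baseline only. Grow Hartog and Janz with every batch, verifying that shock leaves them near unshocked levels while susceptibles rise. Set that batch's limit three standard deviations above their mean shocked log reading. Labs disagree about this effect, so assay some cooled Chinese Spring too.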